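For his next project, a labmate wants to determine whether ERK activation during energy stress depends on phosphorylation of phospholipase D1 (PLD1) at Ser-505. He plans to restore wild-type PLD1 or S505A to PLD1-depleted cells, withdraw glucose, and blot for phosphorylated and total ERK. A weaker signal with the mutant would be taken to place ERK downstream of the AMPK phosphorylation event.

That inference requires a mutant that has lost its regulation and nothing else. S505A is a poor bet, because alanine at this site seems to abolish basal lipase activity, even if the evidence is sketchy. With an inactive enzyme, weak ERK phosphorylation might show only that ERK needs some PLD1 activity. It could not show that AMPK must raise that activity, and an ERK blot cannot distinguish these possibilities.

The better construct is S505Q, which keeps basal activity while preventing AMPK phosphorylation and stimulation by glucose withdrawal. He should sequence it fully, then measure lipase activity in fed cells beside wild type and empty vector. After subtracting the vector signal, the two enzymes should be similar at matched expression. Next he should verify that starvation phosphorylates and stimulates wild type but not the mutant.

Alanine remains his default for other sites, subject to the same basal check. Here he should switch to S505Q, and place ERK downstream of Ser-505 phosphorylation only if wild type restores the ERK response and the validated mutant falls short.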